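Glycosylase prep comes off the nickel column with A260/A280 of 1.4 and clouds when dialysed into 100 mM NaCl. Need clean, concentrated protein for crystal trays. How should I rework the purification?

That ratio indicates nucleic acid contamination (pure protein is about 0.6), which probably contributes to the clouding. Strip it out and keep the salt up.

1. Lyse in 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP, with a salt-tolerant nuclease and 2 mM MgCl₂. After 30 minutes, raise NaCl to 1 M and clarify.
2. Load onto nickel, wash with 20 column volumes containing 1 M NaCl and 20 mM imidazole, and elute in 500 mM NaCl. Cleave the tag if you can.
3. Dilute to about 200–250 mM NaCl just before loading onto heparin, then run a gradient to 1 M. Free nucleic acid mostly flows through. Pool fractions with ratios below 0.7.
4. Gel filter in 20 mM HEPES, 300 mM NaCl, 5% glycerol and TCEP. Concentrate towards 10 mg/ml, mixing between short spins.

If nucleic acid persists, precipitate it from the high-salt lysate with about 0.1–0.3% polyethyleneimine, then recover the protein with ammonium sulfate before nickel.

If clean protein still clouds, screen small samples across 150–500 mM NaCl and pH values at least one unit from its pI. There is no need to reach 100 mM for trays, and a defined short duplex at 1.2-fold excess may improve both solubility and crystallisation.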